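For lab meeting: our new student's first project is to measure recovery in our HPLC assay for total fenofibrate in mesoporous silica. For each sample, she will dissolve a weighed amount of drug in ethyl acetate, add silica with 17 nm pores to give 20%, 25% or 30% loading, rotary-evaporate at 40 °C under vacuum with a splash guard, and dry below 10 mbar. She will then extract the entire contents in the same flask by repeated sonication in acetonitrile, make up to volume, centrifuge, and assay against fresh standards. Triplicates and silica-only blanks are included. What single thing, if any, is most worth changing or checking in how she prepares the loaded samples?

We are comparing the drug we assay with the drug we weighed in, so the preparation can only let us down if drug leaves the flask, changes chemically, or ends up unrealistically easy to extract.

The last of these deserves the most thought. Rotary evaporation can leave some fenofibrate on the glass or on the outside of the particles, and we might then report excellent recovery without having fully tested extraction from the pores. But at a typical pore volume of around 1 mL per gram, even 30% loading needs only about 0.36 mL per gram of silica, so there is ample room, and capillarity draws the concentrating solution inward. Any external fraction would also flatter us only if drug inside were hard to remove. Pores of 17 nm are more than ten times the size of the molecule, fenofibrate dissolves readily in acetonitrile, and that solvent competes well for silanol sites. Repeated sonication should reach both populations. Whether the drug is crystalline or amorphous would matter for a dissolution study, but here we dissolve it all.

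Could we lose drug? A film on the wall or uneven loading would spoil an assay of a scooped portion, but we extract the entire contents in the same flask. Fenofibrate is effectively involatile at 40 °C at these pressures. Bumping could carry powder out, although that would normally be visible in the splash guard, and is unlikely to affect triplicates equally.

As for chemical change, this hindered ester should survive mild warming in ethyl acetate with plain silica. Residual solvent cannot distort our denominator, because we use the weighed drug rather than the dried product mass, and the blanks cover interference from the silica.

None of these poses much risk of a misleading recovery figure, so we should have her prepare the samples as planned.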